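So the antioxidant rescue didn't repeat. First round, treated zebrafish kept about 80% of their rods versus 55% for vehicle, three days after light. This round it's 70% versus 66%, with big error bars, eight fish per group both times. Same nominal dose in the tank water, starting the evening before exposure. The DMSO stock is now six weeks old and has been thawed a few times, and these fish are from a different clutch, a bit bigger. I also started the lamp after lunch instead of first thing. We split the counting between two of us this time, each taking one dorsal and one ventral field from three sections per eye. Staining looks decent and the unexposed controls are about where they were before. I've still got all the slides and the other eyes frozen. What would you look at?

I'd look at the counting first, because it could explain the big error bars and you can check it now. Light damage is patchy, so two fields per section can hit or miss the lesion. Have both counters score the same ten coded sections, choosing fields independently. Then recount both rounds blind along the whole dorsoventral length of sections through the optic nerve, with one value per fish. Estimate the treatment effect with round in the model, since these results may be compatible with a modest rescue.

Your injury may also have been weaker: vehicle fish lost 34% of their rods versus 45%, leaving less to rescue. Time of day affects susceptibility, and the later start may have changed dark adaptation too. Clutch and size could contribute.

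However, treated fish also did worse, which makes the compound suspect. It had been repeatedly thawed and spent extra hours in the water before exposure.

Cut the frozen eyes only if the recount remains noisy within fish. For the repeat, randomise size-matched siblings to vehicle, fresh stock and old stock, with several tanks each. Return to the morning start, measure lamp output, renew the drug just before exposure and daily, and freeze single-use aliquots. Set numbers from the recount's variance, probably 12 to 16 per group. If fresh stock fails against a solid lesion, the first result was probably an overestimate.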